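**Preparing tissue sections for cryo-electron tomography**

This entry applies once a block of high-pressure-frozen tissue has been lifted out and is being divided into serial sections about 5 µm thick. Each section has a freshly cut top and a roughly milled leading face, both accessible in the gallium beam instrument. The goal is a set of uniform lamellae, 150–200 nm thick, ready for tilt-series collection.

Always protect the surface that the beam enters first. Above all, **cap the top before polishing the face**. Polishing an uncapped section and then coating it still leaves curtains, or thickness streaks along the milling direction, even at low current.

1. Attach every section firmly to the grid so that it stays still during milling.
2. Turn the grid perpendicular to the gas injector and deposit organometallic platinum on the tops for about 20 seconds. Any coat on the original block does not cover these new surfaces, whose irregularities probably transfer into the face as grooves.
3. Set the grid perpendicular to the ion beam and polish each leading face through the cap. Use a cleaning cross-section at 30 kV and 1 nA, with a depth setting near 4 µm. This matters because rough faces coat with gaps, even under perpendicular deposition.
4. Inspect the faces, since the next coat will inherit their shape. If you see grooves, check the cap before reducing the current.
5. Return to the milling angle, about 10°, and coat the faces for about 60 seconds, because the thinning beam enters here.
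6. Thin to 2 µm at 1 nA, 1.4 µm at 0.5 nA, 800 nm at 0.3 nA, and 500 nm at 0.1 nA. Falling currents give finer control.
7. Finish to 150–200 nm at 50 pA, overtilting by 0.4–0.8° so that the rear thins evenly.

Deposition rates vary, so tune both times on a spare section until the cap survives polishing and a thin front layer survives thinning.

Support is qualitative, limited to plant roots on one instrument, and experience elsewhere is mixed. Verify by cryo-TEM that your platinum band is void-free and curtaining is minimal. Streaks beginning at gaps indicate faulty face preparation or coating. The method cannot repair poor vitrification and is untested for plasma beams or conventional on-grid milling.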